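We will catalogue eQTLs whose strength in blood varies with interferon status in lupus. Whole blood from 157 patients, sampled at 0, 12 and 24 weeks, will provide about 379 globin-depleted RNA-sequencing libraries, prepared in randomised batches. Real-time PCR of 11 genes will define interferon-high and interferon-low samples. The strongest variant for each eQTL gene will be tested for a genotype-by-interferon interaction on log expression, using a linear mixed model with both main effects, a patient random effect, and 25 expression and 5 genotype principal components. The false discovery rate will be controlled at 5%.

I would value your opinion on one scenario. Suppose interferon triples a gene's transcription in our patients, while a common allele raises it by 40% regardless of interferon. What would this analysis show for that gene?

Let baseline expression be 1. The allele raises it to 1.4, interferon to 3, and both together to 4.2. The absolute allelic difference triples, but on the log2 scale it is about 0.49 in both interferon groups, while interferon adds about 1.58 at every genotype.

Sample handling could matter if it distorted that ratio. Collection tubes, stabiliser and extraction columns affect RNA recovery, globin probes can remove some unintended transcripts, and library amplification favours certain sequences. These losses are largely proportional, however, and become constant offsets after taking logs. Even allele-biased capture or mapping would shift the genotype main effect. An interaction requires a bias that depends on both genotype and interferon, which is unlikely with randomised batches. The PCR reagents only affect group assignment, and misclassification cannot separate two equal slopes.

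The other risk is a floor in the measurement. If interferon-low samples had only a few reads, a pseudocount would compress their allelic difference and mimic an interaction. That requires expression near or below the added constant, so it is negligible for a reasonably expressed gene.

The analysis should therefore show an ordinary eQTL with no genotype-by-interferon interaction, apart from chance false positives. The genotype effect should be about 0.49 log2 units, with parallel lines for the two groups. The fitted interferon effect may fall well below 1.58 because the expression principal components absorb much of that signature. The gene would correctly be left out of the catalogue.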